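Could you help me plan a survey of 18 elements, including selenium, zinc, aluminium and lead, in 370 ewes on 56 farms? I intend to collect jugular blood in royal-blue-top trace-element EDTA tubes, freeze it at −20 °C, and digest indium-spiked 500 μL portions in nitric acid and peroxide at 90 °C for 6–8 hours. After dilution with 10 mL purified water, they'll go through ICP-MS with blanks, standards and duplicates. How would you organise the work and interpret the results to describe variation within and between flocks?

The instrument counts ions at a given mass-to-charge ratio, whatever their origin, so I ask what element-free blood would show. Ordinary tubes could contribute zinc or aluminium, but these royal-blue tubes are made to keep that contribution small. Against blood zinc of a few mg/L, it should be negligible. Aluminium and low lead lie nearer background, so I would pass blanks through the same needles, tube lot and digestion, and keep fleece dust out of samples.

Selenium could also give a signal when absent, because argon dimers overlap its isotopes, and residual carbon enhances its ionisation in a way indium will not track. Routine collision or reaction cell operation and matrix-matched standards should make these errors small beside dietary differences between flocks. Certified whole blood would confirm that.

I would go ahead as planned. I would sample six or seven ewes per farm within a short season, recording age, pregnancy or lactation, feed and supplements. I would mix thawed blood thoroughly, bring digests to a known final volume, and spread each farm across batches containing blanks, reference blood and duplicates.

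For each element, I would fit a mixed model, usually to log concentrations, with farm and batch effects. I would report medians, ranges and the share of variance between farms, using duplicates to separate analytical noise from variation among ewes. Values below quantification limits would be treated as censored, and comparisons would use ovine whole-blood ranges. I expect selenium to cluster strongly by farm and tightly regulated zinc less so.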